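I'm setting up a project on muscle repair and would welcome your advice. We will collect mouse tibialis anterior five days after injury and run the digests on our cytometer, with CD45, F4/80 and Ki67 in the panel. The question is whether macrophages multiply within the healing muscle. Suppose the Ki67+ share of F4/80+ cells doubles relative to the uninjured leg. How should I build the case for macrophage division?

I recommend identifying the dividing cells by single-cell RNA sequencing before you claim that macrophages multiply. In mouse brown fat after four days at 6 °C, macrophages accumulate while dendritic cells hold most immune proliferation transcripts, and one dendritic subset expresses the F4/80 gene, Adgre1. This isn't established in muscle, but it shows why that marker cannot settle identity.

Annotate your macrophage and dendritic clusters with several genes each, then see where Mki67 and Birc5 fall relative to Adgre1. Write "macrophages divide" if the cycling cells prove to be macrophages. With F4/80 alone, write "F4/80+ myeloid cells".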